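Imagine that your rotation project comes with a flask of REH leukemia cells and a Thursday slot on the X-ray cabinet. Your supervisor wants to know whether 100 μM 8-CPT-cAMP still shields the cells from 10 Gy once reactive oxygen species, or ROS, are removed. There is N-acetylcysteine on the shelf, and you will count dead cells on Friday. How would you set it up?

A dead-cell count includes every dead cell, whatever killed it. And in this line, 10–30 millimolar N-acetylcysteine plus your agonist will kill anywhere from a third to most of the culture by Friday, even if you never switch the cabinet on. You would announce that protection had vanished, having learned nothing about ROS.

So leave that bottle on the shelf. Use 100 micromolar ascorbate, which doesn't produce that killing. Give it an hour, add the agonist, and irradiate 45 minutes later. Keep an unirradiated copy of every condition. Which copy tells you about toxicity? It's the one with both compounds, because either alone can look innocent.

Now take one minus the ratio of irradiated to unirradiated viability. Ask by what proportion the agonist shrinks that number, with ascorbate and without.

We don't yet know that ascorbate lowers these particular ROS, so measure CellROX Green two hours after exposure. If the signal holds steady, change scavenger. If it drops and protection stays, report evidence against dependence. If both drop, confirm with a second scavenger.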